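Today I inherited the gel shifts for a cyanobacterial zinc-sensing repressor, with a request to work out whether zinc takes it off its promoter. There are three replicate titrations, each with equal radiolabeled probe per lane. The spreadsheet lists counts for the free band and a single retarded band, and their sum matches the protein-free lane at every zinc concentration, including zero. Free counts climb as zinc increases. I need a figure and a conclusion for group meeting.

Where is the extra free DNA coming from? If some probe were precipitating without zinc, better solubility could pass for dissociation. But that requires counts outside the two bands, and mine already add up to the input, even at zero zinc. Whatever the free band gains, the soluble complex loses, so the ordinary reading holds. I will plot the free fraction against added zinc, fit each replicate, and give the mean midpoint with its spread. My slide will say that zinc releases the repressor from this probe under our assay conditions.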